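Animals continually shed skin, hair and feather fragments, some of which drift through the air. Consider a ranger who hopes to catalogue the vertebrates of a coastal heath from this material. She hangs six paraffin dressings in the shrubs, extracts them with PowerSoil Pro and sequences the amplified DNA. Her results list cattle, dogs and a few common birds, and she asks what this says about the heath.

Calling the heath species-poor would confuse a weak workflow with a sparse fauna. Domestic animals show up even when recovery is poor, so their presence offers little reassurance.

A greasy surface helps only if its catch can be extracted and amplified. Dry sterile cotton gauze paired with DNeasy Blood & Tissue can roughly double the list obtainable from paraffin. The pairing is essential, because cotton processed with another kit may do little better than the dressings. Adhesive plate seals are no remedy, as they generate stubborn off-target bands across kits and primers.

The ranger should repeat the survey with more than twelve cotton squares, 7.5 cm across, exposed for two days and then frozen. Each is lysed intact for one hour, without bead beating, and amplified with both general vertebrate primers and human-blocked mammal primers. She should keep adding collectors while new wild taxa accumulate. Even then, an unlisted species may be present.

This guidance rests on limited evidence. Hanging size-matched collectors side by side, with kits randomly assigned, will show whether it holds on her heath.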